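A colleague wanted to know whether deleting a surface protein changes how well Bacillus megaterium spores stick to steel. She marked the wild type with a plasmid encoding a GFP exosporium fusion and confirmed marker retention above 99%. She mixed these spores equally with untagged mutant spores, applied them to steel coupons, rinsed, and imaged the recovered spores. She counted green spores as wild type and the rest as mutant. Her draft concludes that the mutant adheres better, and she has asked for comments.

The adhesion conclusion depends on every wild-type spore being green, which the resistance test cannot establish. Plasmid fusions can leave a sizable dark population even when almost all spores keep the marker. Each dark wild-type spore was counted as a mutant, biasing the result toward her conclusion.

She should first examine pure wild-type spores from the same batch, selecting a few hundred in brightfield and scoring them against an untagged control. The labeled fraction is p = positives / n, with standard error sqrt(p(1 − p)/n), where n is the number scored. The wild-type share of a mixture is then the green share divided by p. This correction assumes that bright and dark wild-type spores adhere equally and that rinsing preserves the label, so she should also score pure wild type after recovery.

The stronger repeat uses a single-copy chromosomal fusion, which should be fainter but label over 90% of spores. That figure rests on limited evidence from one species, so she should still measure p, and compare corrected input and recovered shares across independent preparations.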